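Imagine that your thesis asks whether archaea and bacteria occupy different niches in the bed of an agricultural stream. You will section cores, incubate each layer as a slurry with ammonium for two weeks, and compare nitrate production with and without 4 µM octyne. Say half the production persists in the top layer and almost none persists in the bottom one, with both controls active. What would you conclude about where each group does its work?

Your first move would probably be to plot those fractions and announce that archaea matter more near the surface. But in these shallow slurries, bacteria go on multiplying under octyne, even when you replenish it. Your niche gradient could simply be a gradient in inhibition.

So measure bacterial amoA growth in every layer, with and without octyne. At the bottom, where production nearly vanishes, conclude that archaea contribute little. At the top, write "octyne-resistant nitrification," and leave the niche claim out unless you have shown that octyne stopped the bacteria there.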